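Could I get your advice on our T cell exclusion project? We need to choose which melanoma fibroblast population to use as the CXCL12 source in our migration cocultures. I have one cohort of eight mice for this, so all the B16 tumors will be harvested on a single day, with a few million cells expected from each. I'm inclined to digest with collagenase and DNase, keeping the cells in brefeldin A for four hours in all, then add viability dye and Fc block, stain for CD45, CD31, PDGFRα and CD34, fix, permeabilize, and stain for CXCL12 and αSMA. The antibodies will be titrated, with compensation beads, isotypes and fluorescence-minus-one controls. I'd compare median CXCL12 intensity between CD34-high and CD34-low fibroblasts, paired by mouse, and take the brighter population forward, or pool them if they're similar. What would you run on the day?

Your coculture depends on how much CXCL12 the fibroblasts make and release, and the stain may reflect that poorly. CXCL12 binds heparan sulfate and is internalized through its receptors, so a cell can carry protein made by its neighbors. Four hours of brefeldin, partly spent in digestion, may add little new protein above that pool and fibroblast autofluorescence, while a much longer block would cost viability. The risk is that unequal producers look similar and you pool them. I can't be sure that would happen, but isotypes and fluorescence-minus-one controls would not reveal it, and fixation leaves you no live cells to check.

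Measuring secretion would be more direct, but fibroblasts are often around one percent or less of a B16 digest. After sorting losses, you may have only hundreds to a few thousand per subset per mouse. An overnight supernatant could fall below ELISA detection, and expanding the cells on plastic could erase their differences. Those numbers are enough for qPCR, however, and transcript identifies the producing cell, even though it is an imperfect guide to secretion. Your gating is less worrying, since CD31 removes CD34-positive endothelium, and pairing handles variation between tumors.

On the day, I would replace the intracellular stain with a live sort for Cxcl12 RT-qPCR. Omit brefeldin, digest only as long as dissociation requires, and use your planned viability dye, Fc block and surface panel. From each mouse, sort equal numbers of CD34-high and CD34-low cells, ideally 300 or more, from the CD45-negative, CD31-negative, PDGFRα-positive gate straight into lysis buffer. Normalize to two reference genes and compare within mice. Take the consistently higher population forward, and pool only if both clearly express Cxcl12 and the paired confidence interval lies within about twofold.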